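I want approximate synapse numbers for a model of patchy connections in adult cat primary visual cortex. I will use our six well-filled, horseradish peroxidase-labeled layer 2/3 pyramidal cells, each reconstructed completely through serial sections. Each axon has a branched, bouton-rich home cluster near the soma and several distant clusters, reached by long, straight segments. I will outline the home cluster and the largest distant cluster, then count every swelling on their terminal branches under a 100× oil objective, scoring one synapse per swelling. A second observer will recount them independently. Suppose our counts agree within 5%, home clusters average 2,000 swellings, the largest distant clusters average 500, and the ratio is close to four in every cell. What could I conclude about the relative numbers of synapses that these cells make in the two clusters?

I am counting swellings and want to speak about synapses, so the conversion between them carries the argument. Agreement within 5% shows that the counting is reproducible, but two observers could share the same mistaken assumption. Some swellings have no synapse, some have two, and some synapses occur without an obvious swelling. For cortical pyramidal axons, though, one synapse per bouton is a well-established approximation, and any error common to both clusters cancels in the ratio.

Could the conversion differ enough between clusters to matter? To erase a fourfold difference, distant boutons would have to make four times as many synapses each as home boutons. These are branches of the same axon within the same cortical area, and boutons that ordinarily make one synapse leave no room for such a disparity. A difference of 20% would move my ratio to roughly three or five, which an approximate model can tolerate.

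Fading label would be more dangerous, because it would selectively remove distant boutons and inflate the ratio. However, the cells are well filled and completely reconstructed, which also answers the worry about branches lost between sections. I would expect incomplete filling to vary with the injection and the length of the axon, so it would be unlikely to produce nearly the same ratio six times. The long connecting segments may bear some synapses, but those lying between the clusters belong to neither count. Drawing the outlines involves judgment, yet the boundaries run where boutons are sparse, so shifting them slightly should change little.

I would use the counts as planned, without adding electron microscopy, and conclude that these cells make about four times as many synapses in the home cluster as in their largest distant cluster, roughly 2,000 against 500 on the branches counted. Each cell has several distant clusters, so this is not the ratio of local to all distant output. I trust the ratio more than the absolute numbers, and I am confident enough in it to build it into the model.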